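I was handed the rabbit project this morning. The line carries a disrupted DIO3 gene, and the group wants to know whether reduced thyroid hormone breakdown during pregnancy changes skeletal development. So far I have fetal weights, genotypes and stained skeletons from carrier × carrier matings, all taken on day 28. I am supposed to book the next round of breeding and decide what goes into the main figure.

My first thought is to plot nulls against their wild-type siblings. But what makes those siblings normal? They grew in a carrier doe, beside mutant placentas. If that slowed everyone's development, subtracting one sibling from another would erase the delay.

So the booking must include wild-type does mated to wild-type bucks. I'll take them from our colony, match age and parity, and breed them in the same weeks as new carrier pairs. Comparing them only with the old skeletons would confuse cross with batch.

The figure needs four columns: the three intercross genotypes and the offspring of wild-type parents. Null minus wild-type sibling gives me the fetus's own genotype effect. The gap between the two wild-type columns gives the shared effect, and together they give the total. I'll score blind, adjust for sex and litter size, and make litter a random effect. Variation among the existing litters will guide how many does I need.

I'm reasoning from limited mouse evidence, and rabbits may differ. If the wild-type columns agree within a narrow confidence interval, siblings will do for that measurement.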